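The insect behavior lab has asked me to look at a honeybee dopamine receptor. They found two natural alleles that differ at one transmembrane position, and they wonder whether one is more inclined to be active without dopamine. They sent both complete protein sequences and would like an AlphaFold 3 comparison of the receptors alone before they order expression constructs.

One substitution may have a subtle effect, so what else could move these helices? The floppy C-terminus worries me most. AlphaFold 3 can tuck it into the G protein site, and then I could be measuring a receptor held open by its own tail. A low confidence score would not prevent that, and cropping the finished model would not let the helices relax.

I don't know whether this happens in the bee protein. I'll run about 100 full-length models per allele and tally the insertions. Then comes the essential step, which is to predict both again from sequences ending just past helix 8. I can locate that point from mammalian dopamine receptor structures and the pLDDT profile, check that the helix still forms, and try a neighboring cut.

I'll plot two cytoplasmic Cα distances against each other, with active and inactive relatives as landmarks. An allele difference seen only at full length points to the tail. One that survives truncation merits a basal signaling assay, though it won't tell me how much time either receptor spends active.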